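Anyone measuring teeth would assume that a molar larger than predicted is simply larger. Yet the same third molars can exceed a developmental prediction by length and fall short by area, because area includes width. Remeasuring lengths never exposes this. We remind our computing users that a result can be very repeatable and still depend on a choice they never varied.

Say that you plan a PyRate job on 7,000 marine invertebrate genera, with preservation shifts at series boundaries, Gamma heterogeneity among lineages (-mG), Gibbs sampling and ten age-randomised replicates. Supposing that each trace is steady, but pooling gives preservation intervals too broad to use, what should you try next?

Each steady trace, like each set of tooth lengths, shows only agreement with itself, and hides any dependence on its starting point. Choosing the tidiest replicate would give false precision, while pooling could pass off a computing failure as dating uncertainty. Length and area are both legitimate answers to report, but unconverged chains are not.

On large datasets, Gibbs sampling with -mG can converge falsely, probably because the chains mix poorly. Try independent chains on identical ages, since dating cannot explain any disagreement between those. Then resubmit without -mG, which brings Gibbs estimates into almost exact agreement with standard Metropolis-Hastings ones. Request 10 million iterations, discard 10%, and extend until all effective sample sizes exceed 200. Record that preservation differences among lineages are now ignored, and compare the ten replicates bin by bin before pooling again.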